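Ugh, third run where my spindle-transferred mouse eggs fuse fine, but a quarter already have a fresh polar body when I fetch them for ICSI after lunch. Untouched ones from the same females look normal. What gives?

They've most likely activated and extruded a second polar body during the wait. Manipulation and fusion, even with HVJ-E, can trigger a calcium rise, and eggs activate more readily as they age.

Next run, collect 13 to 14 hours after hCG and try ICSI first, so the sperm is already inside. Inject intact recipients away from the spindle, immediately swap spindles in 2.5 µM cytochalasin B, fuse promptly and wash well. This may not help in every lab, so compare normal fertilization with eggs injected 30 to 60 minutes after fusion, before lunch. If you electrofuse, use calcium-free buffer or switch to HVJ-E. If you already use HVJ-E, dilute it and shorten the dip. Should it persist, try calcium-free manipulation medium.

To confirm, keep the affected eggs uninjected and look for a pronucleus four to six hours after fusion. If none forms, stain DNA to check whether the whole spindle was expelled. A few sham-manipulated and fusion-treatment-only eggs will identify the trigger. Exclude any with a fresh polar body from ICSI, since they can still pass for normal zygotes.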